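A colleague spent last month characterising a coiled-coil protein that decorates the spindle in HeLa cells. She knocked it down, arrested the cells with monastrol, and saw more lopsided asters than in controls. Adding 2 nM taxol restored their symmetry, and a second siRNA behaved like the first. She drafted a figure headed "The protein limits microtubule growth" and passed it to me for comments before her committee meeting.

Cells can form lopsided, taxol-correctable monoasters after losing either a positive or a negative regulator of assembly. Her heading could therefore be backwards, and the second siRNA supports only specificity. For now, it should read "The protein affects spindle microtubule dynamics."

Her most useful next experiment is regrowth. She should ice control and knockdown cells for an hour, add warm medium, and measure prometaphase spindle volumes from z-stacks over a fixed time course. Time zero matters because surviving microtubules give recovery a head start. A lag after knockdown would suggest that the protein helps assembly.

She should then mix 1 µM purified protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA controls stay unassembled. Rising absorbance at 340 nm, with filaments confirmed microscopically, would indicate promotion. Detecting inhibition requires enough tubulin for controls to assemble. If cells and biochemistry agree, they decide the heading.

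Support for my concern is slim, and reports from other groups vary, so she should let these experiments test it.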